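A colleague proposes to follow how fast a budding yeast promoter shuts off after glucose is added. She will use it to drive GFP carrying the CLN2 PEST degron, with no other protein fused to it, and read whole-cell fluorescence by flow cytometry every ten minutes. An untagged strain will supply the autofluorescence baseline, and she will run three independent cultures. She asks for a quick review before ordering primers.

The design is sound. The CLN2 degron causes trouble when it is attached to N-terminally tagged GFP-LacI to reduce the background around a LacO array in budding yeast. There it leaves spots much dimmer than those of stable protein at the same low background, and a weak promoter is the better way to darken the nucleus.

Her GFP is free, and her measurement is the fluorescence of the entire cell. Nothing has to bind DNA or stand out as a spot. The diffuse fluorescence is her signal, and its rapid loss is what allows her to see the promoter turn off. Stable GFP would linger and decline mainly through dilution as the cells grow, obscuring the change. Substituting a weak promoter would remove the very thing she wants to study.

She should subtract the untagged baseline, keep the cytometer settings fixed, and interpret the timing with the usual allowance for mRNA decay, GFP maturation and reporter turnover. She can keep the degron and order the primers as planned.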